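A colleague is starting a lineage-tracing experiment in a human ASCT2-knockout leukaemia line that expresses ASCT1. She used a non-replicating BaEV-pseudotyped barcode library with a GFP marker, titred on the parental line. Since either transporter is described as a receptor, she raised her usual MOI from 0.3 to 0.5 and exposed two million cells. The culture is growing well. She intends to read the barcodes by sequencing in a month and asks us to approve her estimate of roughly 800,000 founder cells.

The estimate should not be approved yet. It assumes that the parental titre holds in the knockout, but that titre mostly reflects entry through ASCT2. Human ASCT1 alone can be a thousandfold less effective or worse. She may have about a thousand founders or fewer, and sequencing would then show few lineages for reasons unrelated to their biology.

She should measure GFP in this culture now. Alongside it, she should run several doses on the same clone, the parental line and, if available, cells lacking both transporters. She needs enough events to count about 100 positives, which may mean a million per sample.

From the background-subtracted positive fraction f, the founder number is roughly f times the number of cells exposed. Relative efficiency is r = −ln(1 − f)/MOI, and it should guide dosing only within the tested range.

The thousandfold figure comes from limited work in HEK293T cells, so her line may differ. If coverage is inadequate, she should restart with a VSV-G-pseudotyped library, whose entry needs neither transporter.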